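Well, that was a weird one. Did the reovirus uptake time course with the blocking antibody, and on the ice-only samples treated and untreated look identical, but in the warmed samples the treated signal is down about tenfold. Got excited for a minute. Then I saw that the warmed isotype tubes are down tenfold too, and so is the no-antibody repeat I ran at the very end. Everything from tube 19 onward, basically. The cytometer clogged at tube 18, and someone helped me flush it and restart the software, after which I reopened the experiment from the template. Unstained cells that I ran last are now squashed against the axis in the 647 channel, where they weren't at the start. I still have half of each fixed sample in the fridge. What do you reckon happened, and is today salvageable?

Almost certainly, reopening the template restored its saved settings, including a lower voltage or gain on the 647 detector. Unstained cells shifted too, so the drop is instrumental, and your fixed halves should save the day.

Compare the settings stored in the FCS files for tubes 17 and 19, which should separate these possibilities:

1. If the 647 voltage differs, that's your answer. Restore the original values for every detector.
2. If voltages match, check whether the template changed the compensation or the recorded parameter (area versus height). Compensation can be corrected in analysis, provided you have the uncompensated data.
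3. If everything matches, suspect the red laser delay or residual trouble from the clog, especially if only the red laser channels fell. Clean, prime and run QC beads, and call the facility manager if they fail.

Then I'd rerun like this:

1. Keep the samples cold and dark, and aim for today or tomorrow, although fixed cells usually last several days.
2. Filter through 35 to 40 µm mesh to avoid another clog.
3. Run a little of the unstained sample and one bright early tube, checking that both land near their original positions.
4. Acquire the whole set in one session, including the ice samples, with controls and treated tubes interleaved. About 10,000 single cells each is plenty.
5. Repeat the bright tube at the end to confirm stability, and save the settings as your own template.

If the rerun fails, you can still compare treated with isotype among tubes acquired at the same settings, provided their signals are clear of the axis. Exclude tube 18, and don't rescale across the restart.

So far, the antibody doesn't appear to affect binding, and uptake remains an open question. If your stain reports total cell-associated virus, you'll need to strip or separately stain the surface particles to see an internalization block.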